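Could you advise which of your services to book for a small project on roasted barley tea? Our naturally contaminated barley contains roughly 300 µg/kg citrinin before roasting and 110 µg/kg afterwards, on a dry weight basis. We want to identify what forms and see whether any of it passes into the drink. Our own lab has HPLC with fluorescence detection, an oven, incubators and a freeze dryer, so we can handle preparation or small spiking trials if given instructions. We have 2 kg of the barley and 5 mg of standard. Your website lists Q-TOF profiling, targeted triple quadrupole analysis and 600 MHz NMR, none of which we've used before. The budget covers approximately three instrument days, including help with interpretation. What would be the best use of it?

Book two days of Q-TOF profiling, including interpretation, to find the products, and a later triple quadrupole day to trace them into the drink. Skip NMR, since your entire batch would yield only about 0.4 mg of mixed products before purification.

First make a strongly spiked sample so that products are easy to spot. Add 100 µg of citrinin to each of six 2 g portions of barley, let the solvent evaporate in a fume hood, and roast three as usual in a vented oven. Include roasted and unroasted barley without spike, and 100 µg of citrinin heated alone. Some citrinin may bind to starch and escape extraction, so also dry 200 µg onto 100 mg of moistened soluble starch and heat at 140 °C for an hour, alongside unspiked starch. This uses under 1 mg of standard. Check by HPLC that roughly half or more has disappeared from the barley before sending anything.

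We'd look for known products, such as decarboxycitrinin and citrinin H1 and H2, as well as unknowns. We'd also digest the starch and some grain with α-amylase and search for sugar conjugates that have lost both water and CO₂ ([M+H]⁺ at m/z 369.154 and 531.207), since intact esters are barely detectable. Without reference standards, identities will be tentative and amounts approximate.

For the targeted day, mix your natural barley well, roast three 200 g batches and brew some of each normally, recording weights and volumes. Send raw, roasted and spent grain with the frozen tea, for analysis with and without digestion. Freeze-dry 100 mL of each brew too, in case we need more sensitivity.

Measure citrinin transfer on your own HPLC to save instrument time, keeping the mobile phase near pH 2.5 for good fluorescence.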